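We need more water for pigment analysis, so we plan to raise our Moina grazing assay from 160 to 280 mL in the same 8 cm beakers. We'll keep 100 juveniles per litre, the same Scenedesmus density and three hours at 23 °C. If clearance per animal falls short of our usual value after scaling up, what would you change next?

Crowding would be the usual suspect, but your number of animals per litre isn't changing.

You are, however, enlarging the system in only one direction. That changes its proportions along with its size, and anything swimming inside may respond to either. Your water will go from 3.2 to 5.6 cm deep, so depth over diameter rises from 0.4 to 0.7. Deepening at a fixed width lowers Moina clearance, probably because the animals spend more time heading upward and pausing, and so pass through less food. The shortfall would be easy to misread as an effect of volume.

I would restore the original ratio, since shape acts on the grazing itself, and neither extra oxygen nor control corrections will undo it. The diameter you need is D = (4V/(πr))^(1/3), with V in millilitres and D in centimetres. For 280 mL at r = 0.4, that is 9.6 cm. Don't widen all the way back to the old depth, which would probably overshoot your usual rate. Scaling in proportion should help, but it hasn't been tested directly, so run the new vessels beside the 160 mL assay, with six grazed and six ungrazed of each, before switching.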